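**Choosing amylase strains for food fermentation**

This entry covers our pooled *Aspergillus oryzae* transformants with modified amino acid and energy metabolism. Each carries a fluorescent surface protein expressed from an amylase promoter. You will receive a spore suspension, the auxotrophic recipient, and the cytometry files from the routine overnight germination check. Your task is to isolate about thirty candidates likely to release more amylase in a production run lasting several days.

A fluorescence profile reflects whatever limits production at the moment of sampling. Metabolic supply probably becomes limiting only when secretion is heavy, so overnight files may show no difference even in a good pool. Screen protoplasts from well-induced mycelium instead. Support for this is limited and comes from *Trichoderma*, so treat the settings as starting values.

1. Culture fresh pool and parent spores separately for 24 hours at 28 °C in minimal medium with 2% glucose. Matching their handling makes the parent a valid baseline.
2. Pass one-tenth volume into maltose induction medium at 160 rpm. Assay amylase daily and harvest when it is rising strongly, planning initially on 72 hours. Give this step the most care, because early sampling can hide improvements.
3. Treat the hyphae with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in stabilized buffer at 30 °C until protoplasts abound. This makes the culture sortable. Surface reporters can remain usable after digestion, but verify yours.
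4. Filter to prevent clogs. Use about 1 M sorbitol and low pressure to limit bursting.
5. Find the pool's bright tail above the parent. Without one, repeat with older cultures, since the difference may emerge later.
6. Deposit about ninety of the brightest cells in separate wells of minimal medium with 2% glucose and 1 M sorbitol. The excess allows for only around one in three surviving.
7. Shake gently for 96 hours at 28 °C to rebuild the walls, then plate 10 µL on potato dextrose agar for spores.
8. Measure amylase per unit of mycelial protein in flasks near day five, because brightness does not prove export. Compare with a marker-matched parent, as an auxotroph can exaggerate gains. Add unsorted transformants to test whether the sort enriched anything.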